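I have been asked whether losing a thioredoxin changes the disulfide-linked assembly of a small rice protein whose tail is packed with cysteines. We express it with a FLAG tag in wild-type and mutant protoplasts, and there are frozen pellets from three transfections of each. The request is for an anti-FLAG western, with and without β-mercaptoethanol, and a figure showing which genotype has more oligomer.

With that many cysteines, both genotypes could run entirely as oligomer, since one disulfide retains a subunit as well as several do. Complete reduction would make them match again. I need doses that release only the lightly attached subunits, and even our usual 4% may be such a dose.

I'll lyse one pair without reductant in 100 mM N-ethylmaleimide to block new disulfides. Then I'll split each lysate into SDS buffer at 0, 1, 4, 10 and 30% final β-mercaptoethanol, matching protein concentration and exposure time and heating everything at 98°C for ten minutes. Genotypes go side by side at each dose, and I'll transfer the wells too.

For each lane I'll calculate oligomer/(monomer + dimer + oligomer). The series is an untested starting point, so I must see oligomer fall with dose and any difference keep its direction. I'll fix the dose where wild type clearly shows both monomer and oligomer, then run the other transfections. If 0% already gives a mixture, that will do. Otherwise, my figure reports resistance to reductant, which is only indirect evidence of crosslinking.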